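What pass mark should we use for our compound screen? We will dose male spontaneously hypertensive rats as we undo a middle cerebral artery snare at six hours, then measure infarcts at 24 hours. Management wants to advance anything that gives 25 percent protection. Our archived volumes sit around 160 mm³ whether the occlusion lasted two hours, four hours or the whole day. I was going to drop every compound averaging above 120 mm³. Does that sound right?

That cutoff could discard your successes. Your archive cannot reveal damage that begins only with later reflow, and six-hour release in this model can produce about 1.5 times the permanent infarct. Your baseline could therefore be 240 mm³, making 25 percent protection 180 mm³, which is above your supposed maximum. Run concurrent vehicle rats released at six hours and set the pass mark at 0.75 times their mean. Not every lab finds this overshoot, so compare those controls with a permanent group in a pilot before promising management a number.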